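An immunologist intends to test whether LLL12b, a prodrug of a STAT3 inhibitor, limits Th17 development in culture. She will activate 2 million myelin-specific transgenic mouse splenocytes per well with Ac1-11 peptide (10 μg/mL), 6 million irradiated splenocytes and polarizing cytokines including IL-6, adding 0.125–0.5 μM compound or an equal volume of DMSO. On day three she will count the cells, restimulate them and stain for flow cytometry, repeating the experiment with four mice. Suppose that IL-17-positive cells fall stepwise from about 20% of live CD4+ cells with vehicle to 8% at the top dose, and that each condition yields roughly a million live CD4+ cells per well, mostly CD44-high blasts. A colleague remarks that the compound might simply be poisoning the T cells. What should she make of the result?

General poisoning could lower IL-17, but toxicity sufficient to cut the response by 60% should also leave fewer live cells or impair blast formation. Here every condition yields about a million live CD4+ cells, mostly activated blasts, and IL-17 is scored within the live gate. The absolute number of producers therefore falls from roughly 200,000 to 80,000 per well while the population is maintained. Irradiated feeders are unlikely to conceal a loss, since they cannot expand and most of their lymphocytes die by day three.

A narrower possibility is that the compound selectively kills emerging Th17 cells or dampens cytokine production at restimulation. Total counts cannot fully exclude either, but neither amounts to general poisoning, and reduced differentiation is the simpler explanation because IL-6 drives this program through STAT3.

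She should conclude that LLL12b dose-dependently limits the development of IL-17-producing CD4+ cells at concentrations that preserve T-cell yield and activation. The colleague's explanation does not fit the counts. Measuring phosphorylated STAT3 and RORγt would help establish the mechanism, but the cellular result stands without them.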